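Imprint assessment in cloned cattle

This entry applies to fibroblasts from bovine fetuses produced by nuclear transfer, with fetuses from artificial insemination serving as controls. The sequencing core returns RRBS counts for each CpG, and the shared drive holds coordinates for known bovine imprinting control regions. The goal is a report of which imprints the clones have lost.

The usual approach is to average whatever falls inside the stored coordinates, but those coordinates can cut a real region short or break it in two. A heavily sequenced RRBS fragment just outside them is then thrown away, sometimes with nearly all the evidence for that locus. Steps 2 to 4 matter most.

1. Compare groups across the genome before filtering by location, so that outside sites remain visible. Require 20 or more reads per sample, a difference of at least 25 percentage points and q ≤ 0.01.

2. Graph each region with its internal gaps and 1–2 kb flanks, keeping nonsignificant CpGs. Record tested and hypomethylated counts for intervals, gaps and flanks. This separates missing reads from misplaced boundaries.

3. Identify runs that are about half methylated in controls and severely depleted in affected clones. Both features are needed because cloning also disturbs nonimprinted methylation.

4. Combine intervals at one locus when such a run connects them. Shift an edge to the final CpG of an adjoining run supported across replicates. Never go past the pattern or the coverage, add a standard margin or borrow another dataset's extensions, because unrelated DNA can weaken the signal.

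5. Lock the coordinates for all animals so that scores are comparable. Express each CpG as 100 × methylated reads / total reads, and average all sites meeting the depth requirement in every animal. Using only significant sites would exaggerate loss.

6. Log each change with old and new scores and CpG counts. Controls should stay close to 50%, and added sites should act like those in well-annotated regions. Otherwise, reconsider the change.

7. Reserve "unassessable" for loci whose gaps and flanks have been checked. Do not infer retention from a shortage of significant sites, which may reflect sparse data.

8. Validate important changes in other animals or by allele-specific analysis, since defining and scoring a region in the same fetuses can inflate the effect. The supporting evidence is limited and comes from mice.

Expect most intervals to stay as they are. Revised ones serve for scoring and do not delimit the functional element. They cannot reveal unsequenced DNA or an imprint absent from the controls.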